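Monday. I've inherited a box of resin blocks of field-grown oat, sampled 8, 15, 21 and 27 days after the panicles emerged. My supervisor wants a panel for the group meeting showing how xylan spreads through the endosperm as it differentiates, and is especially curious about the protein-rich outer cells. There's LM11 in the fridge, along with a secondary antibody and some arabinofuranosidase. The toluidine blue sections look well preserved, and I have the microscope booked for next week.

My first impulse is to digest, label and photograph. But what would dark outer cells mean? By the last harvest, I'd expect the enzyme to give me a brighter aleurone, faint lobes and hardly anything in the three or four layers just under the aleurone. Those very walls should label strongly after NaOH. I could end up announcing that the cells we care most about lack xylan when the antibody simply couldn't get at it. So the panel has to come from alkali-treated slides.

The pilot comes first. I'll swell spare sections with 2 M urea for half an hour, rinse generously in PBS, and try 0.1 M NaOH on the bench for 30, 45 and 60 minutes. That's only a starting guess, so I'll try weaker and stronger solutions too. I want the gentlest one where the signal has stopped rising and nothing tears or floats off.

For each age, I then need neighboring sections, all swollen in urea, for NaOH, arabinofuranosidase and plain buffer. If I can borrow lichenase, I'll check for shielding by mixed-linkage glucan as well. Everything gets three five-minute PBS washes, or more until neutral, and 30 minutes in 1% BSA/PBS. LM11 goes on in that block for at least an hour at room temperature, then overnight at 4 °C. Washes and secondary follow next morning.

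I must order xylanase and wheat arabinoxylan. Digesting with the first, or preincubating LM11 with the second, should wipe out the signal on unmasked sections.

I'll lock the camera settings and go through each region, since my expectations rest on qualitative images. Dim maternal tissue would make me doubt the unmasking, as would sugar data showing xylan I can't see. If the youngest walls stay dark, I'll only say "undetected".

For the caption, acetylation is likely but unproven, because NaOH also breaks ferulate esters and loosens the wall. I won't read amounts from brightness. Any sections for methylesterified pectin must skip the alkali.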